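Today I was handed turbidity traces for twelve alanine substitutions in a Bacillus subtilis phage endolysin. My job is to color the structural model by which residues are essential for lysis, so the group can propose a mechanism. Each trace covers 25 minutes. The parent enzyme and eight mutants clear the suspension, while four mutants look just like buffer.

I can't call those four residues essential yet. Impaired endolysins sometimes idle for over an hour and then lyse rapidly, so my mechanism could rest on mutants that are merely late. I need fresh traces at matched concentrations, lasting at least three hours and reaching their plateaus. After correcting against buffer-only cells, I'll fit a falling logistic with amplitude A, midpoint t0 and width τ. Then I'll color two models, one by lag (t0 − 2τ) and one by maximal rate (A/(4τ)). Anything still flat gets labeled with the time and dose tested.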